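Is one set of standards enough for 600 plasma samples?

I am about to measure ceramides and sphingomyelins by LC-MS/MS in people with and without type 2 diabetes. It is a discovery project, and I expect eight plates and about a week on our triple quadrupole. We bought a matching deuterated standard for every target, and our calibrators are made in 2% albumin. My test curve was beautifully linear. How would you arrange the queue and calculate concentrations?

Best answer: Most people would run one curve on the first morning and trust the deuterated standards to cancel whatever changes afterwards. Unfortunately, the ratio of a lipid to its own labelled analogue can move during a long run, and sphingolipids are where this is most often seen. Each result gets multiplied by roughly the current slope divided by the slope you used, so a slope that falls by a fifth makes late samples read a fifth low. Linearity tells you nothing about this, and averaging several curves preserves the trend.

Here is what I would do. Steps 1 and 4 matter most.

1. Put a full calibration series on every plate, spaced evenly through the week, and preferably add one at the end.
2. Randomise diabetic and control samples across the queue. Spread about six pooled plasma quality controls (QCs) through each plate.
3. Fit each series on its own as R = a + bC with 1/C weighting, where R is the area ratio and C is concentration. Require r² above 0.99 and at least six standards within 25% of nominal. A regulated assay would need stricter limits.
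4. Convert every sample and QC with the passing curve nearest in injection time on that instrument. Your albumin is analyte-free, so use C = (R − a)/b.
5. For each lipid class, plot slopes and QC concentrations against time. Calculate the QC coefficient of variation under both single-curve and nearest-curve calibration. After correction it should be within 25%, with no trend and no jumps where the curves change.

The cause and usual direction of this drift are unsettled, so you cannot borrow a correction factor from another laboratory. If your own slopes and QCs turn out to be steady for a class, you can pool its curves.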